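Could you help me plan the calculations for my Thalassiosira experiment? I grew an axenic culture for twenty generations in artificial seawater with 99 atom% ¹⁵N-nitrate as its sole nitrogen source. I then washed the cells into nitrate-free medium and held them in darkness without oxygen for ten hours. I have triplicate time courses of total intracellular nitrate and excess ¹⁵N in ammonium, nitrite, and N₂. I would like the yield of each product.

Twenty generations on the tracer alone means that your cells built their entire nitrate store from it. A store's enrichment becomes uncertain when cells grown on ordinary nitrate get a brief reload, because leftover nitrate dilutes the label. Your inoculum's contribution has been diluted about a millionfold, so you can use the medium's enrichment and compare products with consumption directly.

1. Subtract final from initial intracellular nitrate, expressing everything as moles of nitrogen per vial.

2. Find the rise in excess ¹⁵N for each product over that interval. For the gas, add excess ²⁹N₂ to twice excess ³⁰N₂.

3. Divide each rise by the nitrate consumed. Allowing for 99 atom% changes the answer by only about one percent.

4. Sum the yields and report their uncertainty from your triplicates.

Plot the time courses together to see whether the products appear while nitrate disappears. If recovery falls clearly short, check your assay recoveries, and then look for nitrate leaked into the medium or products retained in the cells.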